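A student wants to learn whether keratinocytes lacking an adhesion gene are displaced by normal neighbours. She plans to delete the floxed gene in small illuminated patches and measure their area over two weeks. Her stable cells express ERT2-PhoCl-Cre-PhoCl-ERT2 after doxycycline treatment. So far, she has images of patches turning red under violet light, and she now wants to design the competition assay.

She should first change to Cre-PhoCl-ERT2-linker-ERT2, with full-length Cre at the free N-terminus, and confirm deletion.

**1. Why could her original cells give a misleading answer?**

The flanked fusion can turn red without recombining, so a patch that holds its ground might still have the gene. If each site separates independently with probability p, two sites release only p² of the enzyme. That explanation remains unproven, and the layouts have been compared in few settings, so she should genotype her own cells.

**2. Why keep two ERT2 domains behind one PhoCl?**

A lone ERT2 permits heavy recombination in darkness. A tandem pair improves cytoplasmic retention while still coming off in one cleavage.

**3. How can she keep the neighbours mostly normal and measure competition?**

She should select low expressers, then add a recombination reporter. She should titrate 24 hours of doxycycline from 2-10 nM, wash it out, and illuminate promptly. After five to six days, she should check deletion inside and outside the patches. She can then compare area changes with identically treated patches whose gene is not floxed.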